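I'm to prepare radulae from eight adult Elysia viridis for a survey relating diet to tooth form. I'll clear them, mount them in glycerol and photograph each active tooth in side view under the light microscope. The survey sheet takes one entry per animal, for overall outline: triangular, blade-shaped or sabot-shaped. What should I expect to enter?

One tooth will be speaking for a whole row, which gives me pause. Sampling a single repeated part misleads when the others would fall into a different category. That can happen with Elysia cutting edges: for unknown reasons, a smooth active tooth can share a radula with denticulate older ones. Scoring denticulation would therefore call for electron microscopy of both limbs.

But would such a mixture move any animal between my categories? A blade with fine denticles is still a blade, and so is a smooth one. These radulae may well contain both, and my microscope may miss the difference, without changing a single entry. The outline itself is easily resolved by light.

I expect "blade-shaped" for all eight, as is usual for this species. I'll photograph the active teeth as planned and fill in the sheet from those.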